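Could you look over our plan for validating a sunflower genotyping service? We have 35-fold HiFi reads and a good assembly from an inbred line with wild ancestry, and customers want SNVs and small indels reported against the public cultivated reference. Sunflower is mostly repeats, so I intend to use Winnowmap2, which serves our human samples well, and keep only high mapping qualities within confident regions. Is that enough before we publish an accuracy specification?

Make minimap2 your default, and run Winnowmap2 only as a challenger. They perform alike in humans, but expect lower small-variant F1 from Winnowmap2 in a divergent plant. The evidence is narrow, and truth sets built with minimap2 may flatter it, so score both.

Your line probably carries DNA the reference lacks. Its reads settle on related repeats, even at mapping quality 60 within confident regions, so both safeguards let them through. The resulting false variants can cost more accuracy than polyploidy would.

Derive truth from one-to-one alignments of your assembly to the reference. Call with GATK HaplotypeCaller, dropping quality by depth below 2, or below 5 for single-base indels. Report precision P, recall R and F1 = 2PR/(P+R), separately for SNVs and indels.

Then simulate 10-fold and 30-fold reads from your assembly. Run the pipeline on all of them, and again on those with over half their bases originating in one-to-one regions. If filtering restores precision and ends its decline with depth, mismapping is responsible. Try a closer reference and benchmark again before promising customers a figure.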